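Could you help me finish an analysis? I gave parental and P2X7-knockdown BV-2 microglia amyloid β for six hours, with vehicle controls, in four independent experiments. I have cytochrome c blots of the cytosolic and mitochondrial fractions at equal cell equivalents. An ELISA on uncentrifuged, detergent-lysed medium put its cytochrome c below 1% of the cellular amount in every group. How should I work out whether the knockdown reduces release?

Use the ordinary cytosolic share. That measure becomes misleading when cells export released cytochrome c in microvesicles, as microglia appear to do during long amyloid β exposures, especially if P2X7 makes one line export more. Your ELISA would have caught this, because the vesicles stayed in the sample and the detergent opened them. With negligible cytochrome c outside the cells in every group, you have no need for a vesicle preparation.

1. Confirm that the bands lie within the linear range of detection, and subtract the background.
2. Check the fractionation in both lines. COX IV should stay in the mitochondrial fraction, a soluble marker should be well extracted, and vehicle cytosol should contain little cytochrome c.
3. For each sample, calculate 100 × C/(C + M), where C is the cytosolic signal and M is the mitochondrial signal.
4. Subtract each line's vehicle value from its treated value within each experiment.
5. Report the parental increase minus the knockdown increase in percentage points, with a confidence interval across your four experiments.

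A clearly positive difference supports reduced release in the knockdown.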